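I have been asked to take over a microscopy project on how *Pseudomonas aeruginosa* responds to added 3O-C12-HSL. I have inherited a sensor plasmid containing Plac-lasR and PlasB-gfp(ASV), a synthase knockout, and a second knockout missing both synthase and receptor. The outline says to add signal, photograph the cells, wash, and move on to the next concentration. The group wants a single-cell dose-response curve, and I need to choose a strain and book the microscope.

These images arise when signal binds LasR, LasR activates the promoter, and GFP builds up until degradation and growth balance production.

So first I need receptor. The double knockout looks tidy, but Plac-lasR might contribute nothing detectable. I'll choose ΔlasI with native lasR, and test both strains for six hours with solvent or 1 µM signal before trusting the cassette.

Next I need time. Even tagged GFP may have a half-life near six hours, so a quick wash would carry one dose's fluorescence into the next. Each dose gets fresh, uninduced exponential cells and six hours or more of imaging. I'll fit A·exp(−kt) + background to fading in nutrient-free, signal-free buffer. With growth rate µ, the half-time to steady state is ln(2)/(k + µ).

I also can't assume that 1 µM is the ceiling. I'll run solvent and half-log steps from 1 nM to at least 10 µM, find the plateau, then fill in around the midpoint, recording brightness, fraction ON and growth. Other groups' experience is mixed, so my own controls must settle each point.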